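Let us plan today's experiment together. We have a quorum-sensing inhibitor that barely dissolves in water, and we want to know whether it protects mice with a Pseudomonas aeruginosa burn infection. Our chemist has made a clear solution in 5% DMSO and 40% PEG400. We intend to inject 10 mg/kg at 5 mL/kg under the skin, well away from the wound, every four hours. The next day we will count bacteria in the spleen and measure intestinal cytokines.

A hasty result could credit the drug with the solvent's work, or make a good drug look useless. Growth of P. aeruginosa slows at 5% DMSO and stops at 40% PEG400, and both solvents are anti-inflammatory. Even injected at a distant site, the mixture can lower organ counts and inflammation. Compare with untreated mice and you overstate the benefit. Compare with vehicle and you may understate it, because less disease remains to treat. No subtraction recovers that lost effect, so choose your vehicle for biological inactivity before solubility.

First, set the chemist's solution aside. Divide dose by dosing volume to get the concentration you need, here 2 mg/mL.

Second, dissolve sulfobutylether-β-cyclodextrin or 2-hydroxypropyl-β-cyclodextrin in sterile water at 10–20% w/v. Add dry compound and stir or sonicate. Check pH and tonicity, sterile-filter once clear, and assay concentration and stability. Should that fail, try a carboxymethylcellulose or hydroxypropylmethylcellulose suspension, or corn, sesame or cottonseed oil. Never give those fallbacks intravenously.

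Third, grow your challenge strain with each excipient, with the complete vehicle and in medium alone, keeping nutrients equal. Watch the whole curve, because slowing matters too.

Fourth, and this is the step to underline, pilot the vehicle against an equal volume of saline in infected mice, with your real route, schedule and readouts. Healthy mice cannot reveal masking, since they have no infection to relieve. Accept the vehicle only if any shift is small beside the drug effect you expect.

Finally, keep both saline and vehicle groups in the main experiment. If DMSO or PEG proves unavoidable, minimize cumulative exposure and size the groups for a smaller effect.

The animal evidence is narrow, covering the combined solvents given frequently in one model. Sparser dosing may interfere less, other pathogens may differ, and the substitutes are not proven inert. Your pilot tells you where you stand.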